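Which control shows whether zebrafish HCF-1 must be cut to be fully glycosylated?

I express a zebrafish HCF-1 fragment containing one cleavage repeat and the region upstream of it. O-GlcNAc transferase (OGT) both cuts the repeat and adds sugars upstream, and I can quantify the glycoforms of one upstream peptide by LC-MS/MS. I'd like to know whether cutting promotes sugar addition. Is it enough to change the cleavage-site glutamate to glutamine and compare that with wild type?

Best answer: No. In human HCF-1, even that gentle substitution tightens OGT binding and lowers upstream glycosylation, probably by trapping the enzyme on a site it cannot cut. You could mistake that for a need for cleavage.

Block docking instead. Keep the glutamate, and change the threonines matching human repeat positions 17, 19, 21 and 22 to alanine. Confirm with a repeat deletion. If both resist cleavage yet retain wild-type glycosylation, cutting matters little. Trapping is only a possibility in zebrafish, and you should check that your upstream region binds OGT alone, since lost recruitment could also lower glycosylation.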